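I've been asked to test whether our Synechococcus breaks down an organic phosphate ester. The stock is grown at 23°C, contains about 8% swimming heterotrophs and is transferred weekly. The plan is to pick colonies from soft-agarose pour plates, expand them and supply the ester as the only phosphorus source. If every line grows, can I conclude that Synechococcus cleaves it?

I'd be crediting one organism with the activity of a whole colony. That is unsafe whenever neighbours can migrate in, since they bring their own enzymes. These heterotrophs can probably move through the agarose, and might later release phosphate for the cyanobacteria. Every line could grow without Synechococcus cleaving anything.

I need pure lines, yet solitary cells often need bacterial help. So I'll embed live helpers at 100,000 per mL in 0.3% agarose medium and cover it with a 0.2 µm filter, which passes their chemical support. On top go 10 µL drops, down to 1.25 cells each, dried completely to strand any contaminants.

At four to six weeks I'll check that colony numbers match cells delivered, as evidence of clonality. Only picks that pass marine broth and SYBR checks, repeated after scale-up, will go into the ester test.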